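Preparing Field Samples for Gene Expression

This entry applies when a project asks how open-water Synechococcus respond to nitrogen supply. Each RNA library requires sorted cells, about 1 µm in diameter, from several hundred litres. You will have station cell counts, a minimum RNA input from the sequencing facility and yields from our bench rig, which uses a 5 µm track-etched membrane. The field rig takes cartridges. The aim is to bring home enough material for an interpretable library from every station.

A plan based on bench yields can promise far more RNA than you will get. Fibrous cartridges retain cells well below their rating, so even a pleated 20 µm unit may deliver little more than half the population.

1. Fit a 35 µm pleated polypropylene cartridge first. This is the choice that most protects yield, because it can pass small cells about as well as the bench membrane. The rating rests on sparse evidence, which excludes woven screens and larger or attached cells, so verify it before stocking up.
2. Pump culture diluted in seawater medium through the full rig at field speed. Replicate each candidate and the membrane, so that real losses stand out from scatter.
3. Count feed and concentrate by flow cytometry. Compute recovery as (concentrate count per mL × concentrate volume) / (feed count per mL × feed volume), since a rise in concentration can conceal lost cells.
4. Divide by the membrane's recovery to discount concentrator losses. Approve a result near one, and otherwise test a coarser grade.
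5. Recheck with natural water at full volume, because trapped material can change retention. Use this recovery to plan collection volumes.
6. Concentrate samples on a 0.2 µm hollow-fibre unit behind a bubble trap. Flash-freeze within about 20 minutes of starting, as cells keep responding while they are handled.
7. Sort rapidly into tubes chilled with dry ice. This supplies the purity that a coarse cartridge cannot, and it disturbs expression very little.
8. Compare with an unprocessed control. Processing can shift roughly a tenth of genes more than twofold, lowering nitrogen and photosynthesis transcripts and raising those for chaperones. Such changes could otherwise be read as a response to the environment.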